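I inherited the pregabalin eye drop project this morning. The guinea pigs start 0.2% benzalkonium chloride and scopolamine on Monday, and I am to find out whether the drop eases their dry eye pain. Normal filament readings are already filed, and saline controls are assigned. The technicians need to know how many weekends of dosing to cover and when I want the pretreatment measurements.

I need five weeks of cover, because both inducing agents must continue through treatment on days 22–35. Measuring around day 10 would catch injured, nearly numb corneas, which call for veterinary monitoring but cannot provide a pain baseline. They should become hypersensitive by day 21 on the same dosing, so I will measure then. Since that date has only modest support, I will randomize only after confirming that ulcers and edema have mostly cleared, the eyes remain dry, and the animals blink at longer filaments than controls do.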